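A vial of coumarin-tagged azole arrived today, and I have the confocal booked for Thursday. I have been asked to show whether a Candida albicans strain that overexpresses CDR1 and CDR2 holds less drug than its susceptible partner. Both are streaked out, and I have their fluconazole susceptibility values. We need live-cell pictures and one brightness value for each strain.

Most people would reach for the rhodamine recipe and starve, load in PBS, then feed glucose. With this compound, that risks two dark strains and no comparison. Visible labeling calls for rich medium.

On Thursday I will make 1:50 subcultures in YPAD, allow two hours at 30 °C, and pipette in probe to 1 µM. Two hours later I will rinse, checking first that the susceptible partner fluoresces. I won't extend the incubation for prettier pictures, because this is a working antifungal and extra brightness could come from compromised membranes.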